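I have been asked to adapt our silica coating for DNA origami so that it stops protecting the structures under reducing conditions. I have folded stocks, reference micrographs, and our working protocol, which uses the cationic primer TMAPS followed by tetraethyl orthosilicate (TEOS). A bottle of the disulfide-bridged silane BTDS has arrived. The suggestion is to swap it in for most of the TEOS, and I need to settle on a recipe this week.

My first thought is that a mostly cleavable feed should make a mostly cleavable shell. But that assumes both silanes deposit at similar rates. BTDS is bulky and slow, so even a minority of TEOS could lay down a protective network first. Glutathione would have nothing to cut in that network. Even five parts BTDS to one of TEOS can leave a coating that will not dissolve, so I will replace all the TEOS.

That means I cannot keep our 15-fold excess and six-hour reaction. I will work out the moles of each silane as origami concentration × volume × nucleobases per origami × molar excess.

For individual structures at 50 nM, I will prime with a sixfold excess of TMAPS, add undiluted BTDS at 125-fold excess, and rotate for four days.

If we want crystals too, I will take 40 µL at 30 nM monomers and shake it for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol. Then I will add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over about eight hours, and shake overnight.

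I need to show protection and its loss separately. Half of each batch will get three hours in fresh 10 mM glutathione, and half will get buffer alone. After washing, both go into magnesium-free Tris-acetate-EDTA for at least three hours, as do bare and TEOS-coated controls. This challenge matters because reduction can leave silica behind even when protection is gone. Under the electron microscope, only bare and reduced BTDS samples should have disintegrated. If the unreduced coating fails, I will raise dose and time until it holds.

The rate explanation is an inference, and other labs have mixed results with blends. I will carry one blended sample through these checks to learn how our own structures behave.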